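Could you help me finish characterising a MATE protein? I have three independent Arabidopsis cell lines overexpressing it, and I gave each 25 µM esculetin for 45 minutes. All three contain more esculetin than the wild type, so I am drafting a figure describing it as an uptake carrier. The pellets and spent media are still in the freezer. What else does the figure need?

Most people would first plot cellular esculetin and call the increase uptake. However, these cells quickly attach sugars to esculetin, and an exporter can raise the free compound while depleting the much larger conjugated stock. Independent lines would all mislead you alike.

Go back to your frozen samples and quantify esculetin and its glycosides by LC-MS against standards. Total the moles in each pellet and each medium, and confirm comparable recovery across lines. Then plot pellet/(pellet + medium). Claim uptake only if this exceeds the wild-type value and the medium is depleted. The opposite pattern points to export.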